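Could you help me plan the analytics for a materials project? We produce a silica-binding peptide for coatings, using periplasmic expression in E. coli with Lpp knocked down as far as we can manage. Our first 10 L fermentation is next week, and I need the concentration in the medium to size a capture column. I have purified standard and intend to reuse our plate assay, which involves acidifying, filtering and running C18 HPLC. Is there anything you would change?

Your peaks will come only from peptide that survives acidification and filtration. Heavily depleted fermenter cultures shed membrane vesicles that probably enclose product, so nearly all could be missed despite good plate results and spike recovery. Instead, heat unfiltered, unacidified supernatant in SDS buffer and run a Tricine gel with standards. Within the linear Coomassie range, divide intact-band micrograms by original supernatant microliters for g/L, remembering that enclosed product may escape capture. Evidence across peptides is lacking, so compare early, middle and late fermenter samples, and adopt HPLC only if it matches throughout.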